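A maize geneticist naturally assumes that a mutation restoring pollen fertility will occur in every fertile descendant. Yet fresh restorers arise at other genes, and crossing favours them because only restored pollen works. Insisting on perfect agreement can therefore discard the causal gene.

A metabolite analyst likewise trusts a default intensity filter to remove noise. On some instruments it also removes weak companion ions, without which a compound's mass cannot be assigned. Both workers lose real cases to an early rule, and later replication cannot restore them.

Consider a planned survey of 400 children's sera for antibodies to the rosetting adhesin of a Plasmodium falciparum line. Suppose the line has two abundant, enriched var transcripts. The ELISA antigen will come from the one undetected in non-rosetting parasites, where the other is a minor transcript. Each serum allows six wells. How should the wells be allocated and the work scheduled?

The allocation depends on an exclusion already made. Absence from the control corresponds to perfect inheritance or minimum intensity, and the second variant has failed without being examined. If it is the adhesin, six replicates will precisely measure the wrong antibodies, and a real association with protection could be missed. Unlike filtered spectra, spent sera cannot be reanalysed.

A variant exclusive to rosetting parasites can be a passenger even when antibodies stain nearly every mature infected cell. The probable explanation, supported by few lines, is that cells display it together with the adhesin.

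Schedule functional testing before thawing sera. Produce both NTS-DBLα domains together, measure erythrocyte binding at 100 µg/ml, and compare IgG against each for rosette disruption at 0.1–100 µg/ml. Then allocate wells to the variant supported by binding, disruption and staining.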